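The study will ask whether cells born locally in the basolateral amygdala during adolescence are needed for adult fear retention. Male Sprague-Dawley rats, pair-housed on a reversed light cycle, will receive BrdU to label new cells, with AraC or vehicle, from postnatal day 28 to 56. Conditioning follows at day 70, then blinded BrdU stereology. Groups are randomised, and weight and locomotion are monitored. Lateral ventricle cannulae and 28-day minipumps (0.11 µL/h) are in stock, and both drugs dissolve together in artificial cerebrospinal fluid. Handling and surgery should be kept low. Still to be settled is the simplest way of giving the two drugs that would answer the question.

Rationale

A single ventricular cannula delivering both drugs would use existing stock and require only one operation. The pump duration matches days 28 to 56, and the drugs are compatible in solution. The fortnight before conditioning also allows acute drug effects to subside, while weight and locomotion records should reveal general illness. Neither scheduling nor systemic toxicity argues against that route.

The difficulty is where the AraC would act. From the ventricle it reaches the subventricular zone and hippocampus readily, whereas penetration to the basolateral amygdala, particularly on the opposite side, is uncertain. Suppressing hippocampal cell birth can itself alter fear memory. A retention deficit could therefore not be assigned to amygdala-born cells, even with reduced amygdala counts, and an absent deficit might reflect inadequate exposure. The question requires bilateral local infusion. This brings tissue injury and reactive proliferation, but identically cannulated vehicle animals provide the appropriate comparison, and counts can exclude the track.

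Local delivery then changes the case for mixing the drugs. BrdU from the same cannula would label mainly cells near the tip, leaving no reliable way to establish that proliferation elsewhere was spared. Systemic labelling supplies that evidence. Repeated injections would add considerable handling, whereas drinking water adds none. Intake will vary between cage mates, but this should chiefly add noise to a randomised comparison expecting substantial depletion.

The study will therefore infuse AraC or vehicle through bilateral basolateral amygdala cannulae, each supplied by a stocked minipump and implanted in one operation, with BrdU given in light-protected drinking water. Skull growth from day 28 creates a real risk of the tips drifting off target, so a few pilot animals will first confirm placement and local suppression at day 56. The final stereology will also include the dentate gyrus and subventricular zone to detect spread. Confidence is high that ventricular delivery cannot answer the question, and moderate that local infusion will be sufficiently confined at the first dose tried.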